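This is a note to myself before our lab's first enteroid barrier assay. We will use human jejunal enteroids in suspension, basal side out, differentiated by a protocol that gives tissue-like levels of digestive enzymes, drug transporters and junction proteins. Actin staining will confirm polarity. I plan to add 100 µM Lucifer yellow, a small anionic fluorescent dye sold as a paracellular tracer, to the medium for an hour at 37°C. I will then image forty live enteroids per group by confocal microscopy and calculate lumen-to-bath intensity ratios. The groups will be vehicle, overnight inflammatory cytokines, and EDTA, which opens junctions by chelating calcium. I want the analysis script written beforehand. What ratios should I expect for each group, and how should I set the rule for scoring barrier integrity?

If Lucifer yellow moves only between cells, you would expect ratios of roughly 0.1 or less for vehicle, approaching 1 for EDTA, and somewhere between for cytokines. Whether you can build a scoring rule on that depends on what else could brighten a lumen.

Stray bath fluorescence could, but confocal sections through the centers of reasonably large lumens should keep it small. Inverted enteroids would confuse the compartments, but your actin staining covers that. Handling may tear a few, though these should appear as outliers among forty.

Transport through the cells is harder to dismiss. Your dye is an organic anion, and your cells have tissue-like drug transporters and an hour at 37°C. I know as background that Lucifer yellow undergoes probenecid-sensitive transport in some cells, and that jejunal enterocytes carry the anion exporters MRP2 and BCRP apically. In your geometry, those pumps face a tiny closed lumen, so dye taken up basally could accumulate there behind perfectly tight junctions, although some labs see such accumulation and others do not. Its good behavior in conventional monolayers is limited reassurance, since it is usually applied apically, where efflux opposes its passage.

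I cannot tell whether basal uptake is fast enough in your cultures, so this is a risk, but it could reverse your interpretation. Healthy enteroids might reach or exceed 1, EDTA would bring them toward 1, and cytokines might lower the ratio by impairing transport or raise it by causing leaks. A bright EDTA control would look successful either way.

I would therefore run one small pilot with vehicle and EDTA, adding a neutral, far-red 4 kDa dextran alongside the dye and testing vehicle with and without probenecid. Yellow lumens that exclude dextran could reflect size selectivity alone, but ratios above 1 or dimming with probenecid would point to transport.

Write the script now, leaving ratios uncapped and the vehicle expectation open. Only EDTA near 1 is a confident prediction. Score an enteroid as leaky when its dextran ratio exceeds the vehicle 95th percentile, and apply that rule to Lucifer yellow instead only if the pilot shows dark vehicle lumens unaffected by probenecid.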